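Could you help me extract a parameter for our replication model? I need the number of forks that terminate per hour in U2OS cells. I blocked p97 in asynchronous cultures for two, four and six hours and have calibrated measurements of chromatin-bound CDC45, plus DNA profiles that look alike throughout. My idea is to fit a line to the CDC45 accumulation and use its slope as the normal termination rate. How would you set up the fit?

Hold the fit until you know that replication continued at its usual speed. Hours of p97 inhibition seem to brake the entire cycle, leaving similar profiles because cells hardly change places. Your slope could then reflect reduced termination plus CDC45 held at stalled forks.

First, pulse fresh cultures with 10 µM EdU for 20 minutes. Take a baseline sample, wash, and then add inhibitor or vehicle. Collect at your three existing times and once controls have completed S phase.

Next, stain for EdU and DNA. Express the undivided labelled cells' progress as (mean DNA − G1 peak)/(G2 peak − G1 peak). Controls should move from roughly 0.5 towards 1. Count labelled cells reaching 4N or G1 too, and check synthesis with an endpoint pulse in separate dishes.

Consider fitting only an interval in which progression and synthesis match vehicle. If there is none, these data cannot supply a normal termination rate, and binning by DNA content will not rescue them. Explore UBXN7 or LRR1 depletion instead, checking progression there as well.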